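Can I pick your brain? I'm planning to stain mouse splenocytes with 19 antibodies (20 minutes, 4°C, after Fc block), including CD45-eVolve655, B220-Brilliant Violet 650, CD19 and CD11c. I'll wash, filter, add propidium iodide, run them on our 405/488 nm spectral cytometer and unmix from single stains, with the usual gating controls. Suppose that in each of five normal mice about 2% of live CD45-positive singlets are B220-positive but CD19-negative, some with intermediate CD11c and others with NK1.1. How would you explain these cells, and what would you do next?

The pair that catches my eye is eVolve655 and BV650, since they peak almost together. Could CD45 signal be unmixed into B220 and invent this population? Their full signatures differ, though. The quantum dot has a narrow peak and is also excited at 488 nm, while BV650 is broader, with some residual violet-blue emission. Good single stains should separate them, with some extra spread. Also, every gated cell carries CD45, so a systematic error should shift T cells too, whereas you have a small subset with coherent markers.

So I'd take these as real cells, and 2% is reasonable for normal spleen. B220 isn't confined to B cells. The CD11c-intermediate, NK1.1-negative cells are most likely plasmacytoid dendritic cells, and the NK1.1-positive ones are mostly B220-positive NK cells, which can also carry some CD11c.

Next I'd plot CD11c against NK1.1 within that gate, then confirm the first group with Siglec-H and CD317, and the second as CD3-negative and NKp46- or CD49b-positive. Report them separately for each mouse, and use CD19 to count your B cells.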